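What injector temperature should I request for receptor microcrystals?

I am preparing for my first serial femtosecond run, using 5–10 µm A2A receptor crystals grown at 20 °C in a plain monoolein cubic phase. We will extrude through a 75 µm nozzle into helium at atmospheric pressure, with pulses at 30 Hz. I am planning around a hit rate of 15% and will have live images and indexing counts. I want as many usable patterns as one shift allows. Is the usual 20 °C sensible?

Best answer: Yes, request 20 °C.

There is a similar setup in which staying warm is expensive. When these receptor crystals are carried in EROCOC17+4 with cholesterol and hit rates are modest, an injector at 4 °C gives nearly twice the indexed patterns and about a third more reflection measurements. That option depends on a lipid that stays fluid in the cold. Your host is plain monoolein, which can crystallize below about 17 °C. Chilling it would risk poor extrusion and strong lipid diffraction on top of your protein spots.

Run the experiment in the ordinary way:

1. Keep the syringes near 20 °C during growth, transport and storage. Do not pack them against ice or leave them in a cold room.

2. Remove excess precipitant, pool the material and mix gently until it is uniform. Check under a microscope that the matrix is clear and the crystals are intact.

3. Load the injector and let it settle near 20 °C. Check the temperature at the injector itself, since the hutch may be cooler than the preparation lab.

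4. Adjust the flow and helium sheath until the stream runs straight and brings fresh material to each pulse, then align it with the beam.

5. Watch the lipid scattering. A diffuse band near 4.6 Å indicates fluid chains, although it does not prove that the phase is cubic. If sharp lipid rings appear, pause and check the temperature and the condition of the sample.

6. Follow hits and indexed frames separately, and merge as you go. Use completeness, multiplicity and half-dataset agreement to decide when you have enough.

A 15% hit rate is workable and gives you no reason to dilute. Bring enough sample to fill the shift, and collect at 20 °C.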